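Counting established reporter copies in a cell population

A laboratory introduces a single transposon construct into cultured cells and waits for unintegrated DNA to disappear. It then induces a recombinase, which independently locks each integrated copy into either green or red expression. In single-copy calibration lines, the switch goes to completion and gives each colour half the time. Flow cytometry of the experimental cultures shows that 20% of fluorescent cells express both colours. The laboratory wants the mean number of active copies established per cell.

Two-colour counting depends on how founders are divided between the colours. When green and red are distinct replicons, each must establish itself, and one may do so more often even if both arrive on the same plasmid. Double-positive cells are then depleted, and the share must be estimated along with the mean from all three cell classes.

In this design, every copy is the same construct while it establishes. Colour is assigned afterwards, by a switch with even odds. Establishment therefore cannot favour either colour, and the ordinary equal-share calculation applies.

If active copies follow a Poisson distribution with mean λ, each colour has mean λ/2. The double-positive fraction among fluorescent cells is f = tanh(λ/4), so

λ = 4 artanh(f) = 4 artanh(0.20) ≈ 0.81.

Among fluorescent cells alone, the mean is λ/(1 − exp(−λ)), or about 1.5 copies. Intervals should come from resampling independent cultures. As always, the calculation assumes that copies establish independently, leaves out silent copies, and sets no maximum for an individual cell.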